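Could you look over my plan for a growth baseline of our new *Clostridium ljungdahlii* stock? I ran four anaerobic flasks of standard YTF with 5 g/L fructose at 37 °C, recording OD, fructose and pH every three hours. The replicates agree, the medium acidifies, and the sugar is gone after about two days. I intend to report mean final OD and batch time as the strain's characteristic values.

Cells short of iron can finish their sugar reproducibly while building little biomass. Standard YTF leaves this organism short, so expect roughly 40% less biomass and double the batch time.

Calculate fructose consumption per hour between samples. If that rate flattens while sugar remains, test iron before blaming acid. Split one preculture between plain YTF and YTF with 20 µM iron(II), which is 5.6 mg/L iron(II) sulfate heptahydrate. Take your baseline from cultures whose rate climbs until the fructose runs out. Evidence across ingredient lots is thin, so keep the unsupplemented comparison.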